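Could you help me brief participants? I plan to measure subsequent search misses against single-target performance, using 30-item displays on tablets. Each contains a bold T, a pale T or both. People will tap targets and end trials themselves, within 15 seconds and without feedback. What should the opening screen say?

Take care, because that screen can influence your comparison condition, and any score changes when its reference does. Spray droplets rated by spread relative to initial size can seem poor wetters just because bubbles have swollen them.

Your reference is single-target accuracy. Announce "one or two targets" and people will hunt doggedly for the first while treating the second as optional. Singles improve, pairs don't, and the apparent miss effect swells.

Leave zero possible: "There may be no Ts, one or two. Tap any you see, then press Done." Accept Done without a tap, and add some empty displays to keep this honest. Check in a pilot that misses on lone pale Ts don't mostly end in timeouts, and publish the wording with single-target and dual-target accuracy.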